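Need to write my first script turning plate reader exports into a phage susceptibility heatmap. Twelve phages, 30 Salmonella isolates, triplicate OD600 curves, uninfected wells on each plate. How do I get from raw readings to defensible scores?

Score each pair by how much the phage reduces the area under the growth curve: score = 1 - AUC(infected) / AUC(uninfected), using the same isolate's control on the same plate. Zero means no effect and one means complete suppression. Phages are only comparable at the same MOI.

In Python, use pandas to reshape the exports into one row per reading, with plate, well, time in hours and OD. Merge that with a separate layout CSV giving each well's isolate, phage, replicate and type. Plot all the raw curves before scoring, because bubbles, condensation and layout mistakes are easiest to catch by eye.

Subtract the plate's median blank at each time point, then integrate each well with scipy.integrate.trapezoid. Use one window throughout, 0 to 24 hours, or the longest shared period if your runs are shorter. The conventional virulence index stops when the controls reach stationary phase, which would miss any phage that lyses later. Score each infected well against the mean control AUC, then keep the mean and standard deviation of the three. Flag poorly growing controls and standard deviations above about 0.15, and log any exclusions. Wells from one culture are technical replicates, so repeat key results on separate days.

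Pivot into a 30 by 12 matrix and plot it with seaborn.clustermap, using viridis fixed from 0 to 1. Keep negative scores in the saved data. If pairs are missing, use seaborn.heatmap and show them in grey.

For yes or no calls, score the control wells against one another to estimate noise. A cutoff of 0.2 is a reasonable start if it exceeds three standard deviations of that noise. Report speed separately as the time the cumulative score first passes the cutoff. Check that your conclusions survive modest changes to the cutoff and window, and compare a few high, borderline and negative pairs with plaque assays. Your panel may have no late lysers, so add a second heatmap ending at stationary phase, often six to eight hours for Salmonella at 37 °C. Where calls differ, check whether the curves lyse late or crash and regrow.

Before processing everything, calculate one pair in a spreadsheet and confirm that the script matches.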